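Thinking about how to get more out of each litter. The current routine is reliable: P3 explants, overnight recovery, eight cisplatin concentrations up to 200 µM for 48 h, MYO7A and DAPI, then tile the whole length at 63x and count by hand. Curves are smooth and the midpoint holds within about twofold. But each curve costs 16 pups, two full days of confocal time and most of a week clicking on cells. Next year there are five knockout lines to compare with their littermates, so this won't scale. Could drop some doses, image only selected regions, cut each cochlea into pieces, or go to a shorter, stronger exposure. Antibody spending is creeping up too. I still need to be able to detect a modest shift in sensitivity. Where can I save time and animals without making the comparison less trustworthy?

I'll cut the imaging and counting first, because that costs little information. Short 20x stacks of two 200 µm stretches at fixed apical, middle and basal positions should be enough, counted blind with Cellpose or the Hair Cell Analysis Toolbox. I can validate this on existing slides, including badly damaged ones, and check that it recovers the same midpoints. I'll add phalloidin to new runs, scoring a bundle or cuticular plate above an intact nucleus as present, however faint its MYO7A.

Next I'll drop to vehicle plus three concentrations giving roughly 25, 50 and 75% loss, with each pup's ears at different doses. At four cochleae per condition, that's eight pups per genotype instead of sixteen, though I'll simulate from my old data to see whether that detects a 1.5-fold shift. Vehicle stays, since knockouts may start with fewer cells.

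My twofold drift could swamp a modest effect, so littermates must share each run and cisplatin solution, across at least three litters. I'll fit all the counts together, with pup and litter as random effects, and extend the dose range only if a line falls outside it.

I'll keep the 48 hours, since a short, strong exposure may change how cells die. Around 500 µM for 24 hours, hair cells can remain intact with barely detectable MYO7A, probably because protein synthesis stalls, so I'd be counting them as dead. I'll also keep cochleae whole, because sensitivity varies from base to apex and pieces aren't independent replicates.

Genotyping by P2 will let me dissect only useful pups, and titrating MYO7A antibody in 50 µL drops should bring that bill down.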